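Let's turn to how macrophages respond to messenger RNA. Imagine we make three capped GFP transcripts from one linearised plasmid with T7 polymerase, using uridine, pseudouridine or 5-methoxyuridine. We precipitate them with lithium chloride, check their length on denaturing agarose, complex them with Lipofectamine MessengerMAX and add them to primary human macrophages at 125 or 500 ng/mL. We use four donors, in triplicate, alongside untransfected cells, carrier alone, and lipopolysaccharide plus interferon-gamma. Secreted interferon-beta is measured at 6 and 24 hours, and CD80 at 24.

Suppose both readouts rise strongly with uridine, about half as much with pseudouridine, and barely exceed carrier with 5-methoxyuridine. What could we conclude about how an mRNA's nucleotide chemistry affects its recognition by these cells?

Let's start with what is in each tube. Besides our mRNA, T7 polymerase makes double-stranded RNA through self-priming and antisense transcription. Lithium chloride precipitates that too, and a denaturing gel separates the strands and misses minor species. Any uncapped triphosphate RNA also comes along.

Could there be enough to matter? At a rough 0.1–1% by mass, our higher dose delivers 0.5–5 ng/mL of duplex. Transfected into primary macrophages, which have RIG-I, MDA5 and TLR3, that could account for much of the interferon-beta. CD80 is itself interferon-responsive, so it gives us no independent confirmation, and none of our controls contains these by-products.

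We might hope that one template means equal contamination, but changing the nucleotide can change both how much duplex T7 makes and how well that duplex is sensed. Our ranking could therefore reflect recognition of the mRNA, the amount of contaminant, or its potency. A direct effect is plausible, since TLR7 and TLR8 sensing depends on uridine, but all three explanations predict these data.

We can conclude that, made this way, the uridine preparation is most stimulatory and the 5-methoxyuridine preparation least. We cannot yet attribute that to recognition of the mRNA itself. We should measure duplex content, remembering that modifications can affect J2 antibody binding, purify all three by cellulose or HPLC, remove residual triphosphates, and retest with matched capping and delivery. The interferon responses will probably fall and the gaps narrow. Differences that survive can reasonably be assigned to the mRNA's chemistry.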